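A steady band on a blot can persuade a hurried reader that the enzyme Akt leaves a protein complex alone. Yet Akt appears to bind only a tiny share of those complexes. Collect them all, and the untouched majority swamps the change. Collect those attached to Akt, and it can be seen.

Microbiologists face something similar when they dissolve all the stained bacteria in a well for one reading. A heavy ring at the liquid's surface can conceal increased growth on the bottom. In both cases, one number blends a strongly affected part with a largely unaffected remainder.

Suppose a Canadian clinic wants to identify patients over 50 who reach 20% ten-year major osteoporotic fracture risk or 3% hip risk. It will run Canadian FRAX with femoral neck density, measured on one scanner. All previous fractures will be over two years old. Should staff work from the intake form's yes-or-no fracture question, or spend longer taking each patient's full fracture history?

The "yes" is the whole well. Patients with vertebral or repeated fractures are the bottom film, or the Akt-bound few, and their excess risk is diluted by everyone else with a fracture. They will score too low, and some will miss a threshold. Since the blending is built into the calculator, staff must correct its output, using factors known from patient follow-up.

Take the full history. Count clinically diagnosed low-trauma fractures, excluding skull, neck, hands, ankles and feet, and enter "yes" for any. Multiply major osteoporotic probability by 1.3, once only, for a clinical vertebral fracture or at least two fractures. Multiply hip probability by 1.7 for at least two. Leave a lone hip fracture unadjusted, and apply the thresholds last.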